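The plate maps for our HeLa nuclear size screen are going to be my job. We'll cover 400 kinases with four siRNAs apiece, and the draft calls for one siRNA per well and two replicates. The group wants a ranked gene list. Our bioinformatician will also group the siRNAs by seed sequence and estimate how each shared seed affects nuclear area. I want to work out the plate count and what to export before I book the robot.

That makes 1,600 sample wells per replicate, so is there any reason to shrink it? If the gene list were the only product, I'd think about pooling. Four siRNAs in one well can rank genes as reproducibly as the average of four wells, at least in some labs' hands, and then the extra plates do nothing for the list.

But the seed analysis needs a nuclear area measurement for each sequence. A pooled well would tie four seeds to a single reading, and I couldn't recover their individual effects afterward. We will be using the very information that separate wells provide, so the draft is right.

At 320 samples per 384-well plate, I need five plates per replicate and ten overall, with the remaining positions available for controls. I'll normalize for batch effects and export a Z-score for every well, along with its gene, siRNA identifier, seed and replicate. Gene means from that table will give the candidate list. I'll draw the maps with one siRNA per well and book the robot for two independent runs.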